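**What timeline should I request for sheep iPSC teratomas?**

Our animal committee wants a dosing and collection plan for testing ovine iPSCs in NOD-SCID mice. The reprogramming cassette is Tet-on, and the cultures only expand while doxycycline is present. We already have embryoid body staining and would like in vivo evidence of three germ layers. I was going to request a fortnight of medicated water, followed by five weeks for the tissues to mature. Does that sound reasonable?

I would request a switch triggered by tumor size, with only a week between the switch and collection. Doxycycline-dependent pig grafts can stay dependent even when well established, shrinking to around half their width within a week off the drug. Your cells have the same requirement in culture, so five unsupported weeks might cost you the tissue you need.

Ask to give 2 mg/mL doxycycline in water from injection until a tumor is close to 10 mm, subject to humane endpoints. Pencil in seven weeks for that. Then remove the drug, measure every day and collect seven days later, or as soon as the width halves or is down to 5 mm. Include at least six mice per group and untreated controls kept just as long. Add βIII-tubulin, smooth muscle actin and SOX17 to your histology, with a marker confirming sheep origin.

These timings are borrowed from sparse pig evidence, so check them in your first animals. Even a clear three-lineage result would leave complete reprogramming unproven.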